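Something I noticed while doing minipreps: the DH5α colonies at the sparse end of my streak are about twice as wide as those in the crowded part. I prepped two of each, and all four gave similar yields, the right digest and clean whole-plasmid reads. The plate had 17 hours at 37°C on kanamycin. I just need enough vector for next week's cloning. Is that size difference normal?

Yes, that's completely normal. Colonies in the crowded part of a streak compete for nutrients and share each other's waste, so they stop expanding sooner, while isolated ones have more agar to draw on. A twofold difference in width after 17 hours at 37°C is unremarkable. With similar yields, correct digests and clean whole-plasmid reads, all four preps are good to use.

For next week, I'd do the following:

- Use the prep with the best concentration and purity, and keep the others as backups. About 1 to 2 µg per vector digest is usually plenty, even allowing for gel purification losses, since each ligation or assembly needs only around 50 ng. If you're amplifying the backbone by PCR, about 1 ng of template will do.
- Store the DNA at -20°C. It will also be fine at 4°C for the week if it's in Tris elution buffer or TE.
- If you're short, pool the preps, since their sequences match. For more still, grow an isolated colony overnight in 5 mL of LB with 50 µg/mL kanamycin. A high-copy vector typically gives 10 to 20 µg from that.
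- If you still have one of the sequenced cultures, mix some with an equal volume of sterile 50% glycerol and put it at -80°C. Otherwise, you can retransform the verified DNA whenever you need it.

When you do the cloning, include a vector-only control so you can judge the background before picking colonies, and give the cells a full hour of recovery in SOC before plating, which matters more with kanamycin than with ampicillin.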